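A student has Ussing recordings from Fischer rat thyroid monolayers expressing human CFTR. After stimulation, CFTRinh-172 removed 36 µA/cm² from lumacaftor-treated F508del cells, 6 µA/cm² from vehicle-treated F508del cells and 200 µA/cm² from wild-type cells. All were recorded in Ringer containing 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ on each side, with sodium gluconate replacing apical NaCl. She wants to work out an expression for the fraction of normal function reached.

Inhibitor-sensitive current is I = N × Po × i, the product of channel density, open probability and single-channel current. With equal driving forces, i approximately cancels between groups, leaving a ratio of channel activities.

That ratio understates rescue when the bath lacks phosphate or apical sodium, because corrected F508del current falls while wild-type current holds. Here, both sides contain about 3.6 mM phosphate, and the gluconate salt preserves apical sodium, so ordinary normalization applies.

Corrected function is therefore 100 × 36/200 = 18% of wild-type, compared with 3% for vehicle.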